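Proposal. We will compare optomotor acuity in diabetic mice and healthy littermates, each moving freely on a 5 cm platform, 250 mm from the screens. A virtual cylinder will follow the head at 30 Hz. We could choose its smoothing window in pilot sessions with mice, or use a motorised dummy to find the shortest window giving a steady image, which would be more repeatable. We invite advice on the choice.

Review. The setting being chosen governs a circuit that has an animal inside it. When a machine adjusts to a subject who can respond to the adjustment, the pair may oscillate although the machine alone is perfectly stable. A bench test leaves out half of that circuit.

In this rig, catching up with the head stretches the stripes on one side. A rapid stretch can unsettle a mouse, probably by resembling a looming threat, and the resulting jerk sends the cylinder off again. A dummy never flinches, so it could approve a window that disrupts real trials. Acuity might then be underestimated, and any group difference in excitability could pass for an effect of diabetes on the retina.

I recommend the pilot sessions, with the stated aim of slowing recentering until it no longer sets off these bouts. Begin with a 20-frame moving average of head position, which is workable but not a proven optimum. Do not apply it to rotation or to scored head angles. In mice from both groups, inspect head and centre logs for sudden movements that follow shifts and generate further ones, and extend the window stepwise until they disappear. Accept the temporary spatial frequency error, up to about 4% for a 10 mm offset, and specify a single final window for both groups.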